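Twenty minutes of β-catenin production after fertilization is enough to switch on a sea urchin's skeleton-forming genes. Block production after that, and their transcripts stay near normal, although they depend on the protein. The early supply has already met their needs.

In virus-like particle assays, a defective genome reduces the packaging of a reporter genome. Recipient cells supplied with extra replication proteins can nevertheless glow almost normally, probably because competition for those proteins eases. The mechanisms differ, but each outcome can look complete on a diminished supply.

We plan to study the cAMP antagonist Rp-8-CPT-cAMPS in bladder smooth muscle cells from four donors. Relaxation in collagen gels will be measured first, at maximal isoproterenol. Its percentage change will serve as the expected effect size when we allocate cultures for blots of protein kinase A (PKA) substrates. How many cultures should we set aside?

The calculation borrows its effect size from a fully stimulated endpoint, which can stay flat while its input falls. Relaxation corresponds to the easily satisfied genes, and abundant agonist to the added replication proteins. A change near zero could lead us to budget an enormous experiment, or abandon informative blots. Unlike the embryo's problem, this one calls for varying dose rather than timing.

A function's reserve does not carry over to bulk phosphorylation. In vascular muscle, 1 mM antagonist eliminates phosphorylation evoked by the analog 8-Br-cAMP and partly reduces that evoked through a receptor, yet maximal function persists, probably supported by a small saturated PKA pool.

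Treat this as a provisional expectation for bladder cells. Set aside six cultures per donor for a pilot blot: basal, isoproterenol and a matched analog dose, each with and without antagonist. Assess relaxation separately across full concentration curves, and calculate the final blot replication from the size and scatter of the phosphorylation loss itself.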